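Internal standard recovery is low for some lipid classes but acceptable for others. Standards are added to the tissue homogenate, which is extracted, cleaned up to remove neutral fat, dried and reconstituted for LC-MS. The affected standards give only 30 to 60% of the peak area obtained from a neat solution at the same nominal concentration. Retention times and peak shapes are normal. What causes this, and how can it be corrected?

The likeliest cause is loss during fat removal, although comparison with a neat solution cannot distinguish that from ion suppression. To separate them, spike aliquots of one homogenate in triplicate before extraction, before cleanup, after cleanup and into the final reconstituted extract. The interval across which area changes locates the loss, while a low final spike relative to neat solution indicates suppression.

1. Cleanup losses affect ceramides and diacylglycerols, which follow fat into nonpolar washes, and phospholipids retained on sorbents. In a hexane/methanol partition, even 5% water in the methanol can send much of the ceramide into the hexane while phospholipids stay behind. Try 2% water and, if needed, back-extract the hexane with fresh methanol phase, rechecking triglyceride carryover. For cartridges, weaken the wash and strengthen the elution.
2. Ion suppression affects classes that coelute with abundant lipids, even when peaks look normal. Dilute the extract fivefold, inject less or adjust the gradient.
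3. Incomplete extraction mainly affects lysolipids and acidic lipids. Re-extract the aqueous phase or use single-phase butanol/methanol. Mild acidification helps acidic classes but can degrade plasmalogens.
4. Incomplete redissolution affects the most hydrophobic lipids. Avoid prolonged drying, use glass, and sonicate in an isopropanol-rich solvent.

If recovery remains low but reproducible, it is often acceptable, provided each class has its own labeled standard added at the start, QC variation is below about 15%, and signals exceed the quantitation limit. Otherwise, measure the affected classes in a diluted aliquot taken before cleanup.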